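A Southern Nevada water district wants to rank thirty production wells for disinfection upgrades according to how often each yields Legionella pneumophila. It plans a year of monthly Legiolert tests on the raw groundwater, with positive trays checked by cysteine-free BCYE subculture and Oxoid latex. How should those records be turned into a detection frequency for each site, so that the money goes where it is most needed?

Some tray wells containing L. pneumophila from this groundwater grow weakly without cysteine and fail latex. True detections therefore comprise A samples that confirm normally plus B that those tests would discard. With N samples, A/N understates a site's frequency by B/N, which can reorder the ranking.

Finding B requires a test independent of both traits. Keep samples failing either check presumptive, and run mip qPCR or MALDI-MS directly on their well fluid, trying further positive wells before rejecting any. This largely recovers B. Rank the sites by (A + B)/N.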